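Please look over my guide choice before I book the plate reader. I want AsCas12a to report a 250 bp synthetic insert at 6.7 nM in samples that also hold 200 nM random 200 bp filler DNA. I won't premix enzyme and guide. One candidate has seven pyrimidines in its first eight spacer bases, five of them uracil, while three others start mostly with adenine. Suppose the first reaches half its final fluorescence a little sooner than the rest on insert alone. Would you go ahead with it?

Those seven pyrimidines sit in the seed, and your samples contain far more filler than insert. Random DNA slows some AsCas12a guides severalfold more than others, with pyrimidine-rich seeds generally hit harder than purine-rich ones. A narrow lead on insert alone can easily reverse. The abundant uracil may hurt too, though the evidence for that is thinner.

Make the three adenine-rich guides your shortlist, favouring low seed GC and little spacer structure. You still need to time them, because even a purine-rich seed can be slowed threefold.

For each, prepare 15 µl reactions in 1× NEBuffer 3.1 with 60 nM enzyme, 150 nM guide, 6.7 nM insert and 200 nM reporter, adding guide and insert last. Run triplicates with and without 200 nM filler, plus no-target controls. Read every minute for 16 hours at 37°C, subtract the controls and find when each trace first exceeds half its maximum.

Set the pyrimidine-rich candidate aside, and go ahead with whichever of the three has the shortest half-time in filler.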